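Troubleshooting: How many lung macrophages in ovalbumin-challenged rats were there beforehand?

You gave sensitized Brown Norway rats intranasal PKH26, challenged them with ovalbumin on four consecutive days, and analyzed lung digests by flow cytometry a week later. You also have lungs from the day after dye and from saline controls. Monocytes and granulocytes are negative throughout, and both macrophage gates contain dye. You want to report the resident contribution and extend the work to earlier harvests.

First check where the dye goes while the challenges are under way. Dendritic cells can pick it up briefly during allergic inflammation, possibly by engulfing labeled cells. Any that enter a macrophage gate then count as residents. Baseline, saline and final samples can all miss this, and monocytes and granulocytes can stay negative while it happens.

1. Put your extra animals into the challenge period. Use three or four labeled, ovalbumin-exposed rats per harvest, with labeled saline controls. Add an exposed rat without dye to set autofluorescence thresholds.

2. Harvest when macrophage turnover should be greatest. Try about a day after the first challenge and again around the last. One negative day is inconclusive.

3. Run the same panel each time, covering dendritic cells, monocytes, eosinophils, neutrophils, and alveolar and interstitial macrophages. Separate dendritic cells before viewing PKH26. In mice, low CD68 or lack of CD64 and MerTK does this, whereas CD11c, CD11b and MHCII are shared with interstitial macrophages. Validate the corresponding markers in rats.

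4. Report each population's labeled count and labeled fraction, meaning positive cells divided by all cells in that gate. Dendritic cell numbers can fall as challenges begin, so you need both.

5. Measure starting efficiency separately in each macrophage compartment. Interstitial labeling does not mean that dosing failed, although you should check that gate for alveolar cells. Against this baseline, rising numbers with a steady fraction suggest local proliferation, which Ki67 can corroborate. A falling fraction suggests recruitment or dye dilution.

The check passes if non-macrophage populations remain near control levels during the challenges. If dendritic cells turn positive, confirm that your result survives excluding them more strictly, and do not assign residency by dye alone.

The evidence comes from a single mouse model, and engulfment is only inferred. These harvests will show how much uptake occurs in your rats.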